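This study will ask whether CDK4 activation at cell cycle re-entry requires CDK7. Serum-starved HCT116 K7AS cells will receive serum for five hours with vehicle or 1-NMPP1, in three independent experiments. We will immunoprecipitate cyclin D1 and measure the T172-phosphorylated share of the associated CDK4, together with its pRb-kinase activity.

The only inhibitor here is 1-NMPP1, which targets the analog-sensitive CDK7 in these cells. A cyclin D1 pull-down can mislead after palbociclib, when phosphorylation and activity persist there despite falling in p21 pull-downs. CDK7 inhibition, however, removes phosphorylated endogenous CDK4 from cyclin D1, cyclin D3 and p21 complexes alike, so one precipitate serves. We will divide phosphorylated by total recovered CDK4, normalize kinase activity to recovered CDK4, and compare each treated sample with its matched vehicle. The cyclin D1 pull-down will be our primary readout, as planned.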